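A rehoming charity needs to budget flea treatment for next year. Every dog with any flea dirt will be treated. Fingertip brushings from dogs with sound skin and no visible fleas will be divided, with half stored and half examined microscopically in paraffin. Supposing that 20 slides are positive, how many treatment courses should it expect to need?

Let N be the dogs positive by microscopy or wet blotting paper. Slides flag about 0.5N and paper about 0.9N, its extras being mainly light samples. Thus N ≈ 20/0.5 = 40.

To identify them, scatter the stored halves on white blotting paper, add three drops of sterile water, dry for ten minutes and read reddish halos. Bloody crusts may inflate N, so check that halos arise from dirt particles marked beforehand at ×40.

If they do, first try accepting either positive, without assuming that halving beats whole-sample testing. Budget provisionally for 40 courses.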